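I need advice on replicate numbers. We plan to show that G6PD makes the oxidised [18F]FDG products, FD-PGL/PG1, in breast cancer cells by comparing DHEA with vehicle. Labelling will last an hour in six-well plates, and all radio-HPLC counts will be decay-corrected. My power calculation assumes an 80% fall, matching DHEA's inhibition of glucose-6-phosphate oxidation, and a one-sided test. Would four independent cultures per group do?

Decay along the injection queue would be most people's concern, but you already correct for it. Your effect size, however, is borrowed from the natural substrate and applied to an imitation of it.

Such borrowing can fail because a drug need not affect two substrates alike, and in cells it may also change how fast material arrives or leaves. Here the imitation is FDG-6-phosphate, and its products could move into the tail that your test ignores. However many cultures you used, you would find no significant fall and might dismiss G6PD.

Inhibition measured with glucose-6-phosphate doesn't give you even the direction for FDG. For unsettled reasons, DHEA and G6PDi-1 can increase uptake and FD-PGL/PG1, although silencing G6PD lowers the metabolite and silencing the alternative enzyme, H6PD, hardly does. Findings vary between labs, so run a pilot before fixing numbers.

Test DHEA on lysates with each sugar phosphate at 30 mM, using 0.6 mM NADP+ and following absorbance at 340 nm. Label drug-treated cells alongside separate G6PD and H6PD knockdowns, verified by blotting at around 72 hours. Make the drug comparison two-sided, and size the main experiment on the pilot's knockdown effect and scatter, since that comparison identifies the enzyme.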